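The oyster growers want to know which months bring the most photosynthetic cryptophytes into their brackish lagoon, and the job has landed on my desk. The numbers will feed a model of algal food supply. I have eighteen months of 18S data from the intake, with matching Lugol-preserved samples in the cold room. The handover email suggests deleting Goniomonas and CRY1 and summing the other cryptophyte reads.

That sum could pass off heterotrophs as algae, since cells lacking plastids apparently sit among reads given photosynthetic names, even after both deletions. The evidence is slim and comes from fresh water, so I need to see what holds here. My model input will be chloroplast-bearing cryptophytes, counted and sized in settling chambers for every sample. For each taxon I will multiply cells per milliliter by mean cell volume, then add the products. Overlaying the reads will reveal any mismatch. One calibration date would not do, as the plastidic share changes.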